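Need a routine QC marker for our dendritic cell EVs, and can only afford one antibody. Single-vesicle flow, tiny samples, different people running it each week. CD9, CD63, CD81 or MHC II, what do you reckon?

I'd buy MHC II, conjugated to PE. It is usually abundant on dendritic cell EVs, so it has the best chance of giving a signal clear of background. That matters most with changing operators, because a dim marker turns small differences in staining and gating into large swings in percent positive. It also says more about cell of origin than a tetraspanin does. L243 is the usual clone for human HLA-DR, and M5/114.15.2 covers common mouse strains such as C57BL/6 and BALB/c.

The catch is that MHC II changes with maturation and donor, so set separate ranges for immature and stimulated cultures. If you deliberately vary maturation and only want a general EV check, I'd take CD81 instead. CD9 is reasonable for monocyte-derived cells, but it varies between DC subsets and also picks up platelet vesicles from human serum or platelet lysate. CD63 would be my last choice, as it often marks a smaller, dimmer subset and can be undercounted in small staining volumes.

Titrate once on a pooled prep at the highest EV input you expect, and choose a concentration comfortably on the plateau. A plateau alone doesn't prove complete labelling, so check once that fewer EVs or a larger volume at that concentration doesn't raise the percent positive. Then fix the particle input, volume and time. A sensible start is 10 µL for an hour at room temperature in the dark, followed by at least a 100-fold dilution in filtered PBS. Spin the antibody first to remove aggregates, and never freeze PE. Everyone should use the same saved settings and gates.

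Freeze single-use aliquots of that pool at −80 °C and run one each week beside an antibody-only tube, with unconditioned medium and detergent controls at setup. Record positive events per µL and median fluorescence, since percentages depend on how much background gets counted. Set your limits from the first ten or so runs across all operators. After that, a shifted reference points to the assay, while a steady reference with a shifted sample points to the batch.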